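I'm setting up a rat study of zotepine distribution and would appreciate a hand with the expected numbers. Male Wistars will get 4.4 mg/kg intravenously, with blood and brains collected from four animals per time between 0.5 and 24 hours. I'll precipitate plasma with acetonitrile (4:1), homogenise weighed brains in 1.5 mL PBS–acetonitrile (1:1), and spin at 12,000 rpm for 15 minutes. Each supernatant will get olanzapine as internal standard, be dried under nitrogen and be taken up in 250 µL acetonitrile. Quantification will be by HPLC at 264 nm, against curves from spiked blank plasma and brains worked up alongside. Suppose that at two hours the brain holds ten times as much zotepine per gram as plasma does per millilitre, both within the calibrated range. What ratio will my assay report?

Your olanzapine goes in after the spin, so it corrects for losses during drying, reconstitution and injection, but not for zotepine left in the pellet. Zotepine is lipophilic and highly protein-bound, and brain extracted with 50% acetonitrile could well give a different recovery from plasma precipitated at about 80%.

That would distort the ratio if you read both against standards in pure solvent. Your standards, however, are spiked into blank plasma and brain and taken through the same workup, so each curve already includes the loss for its own matrix. Suppose, for illustration, that recovery is 90% from plasma and 60% from brain. The brain samples and brain standards both give 60% of their full signal, and the factor cancels when you calculate concentration. The same happens for plasma. A bias would remain only if drug from dosed animals extracted substantially differently from spiked drug, which is unlikely for a reversibly bound small molecule in tissue homogenised with acetonitrile. Both concentrations also lie within the calibrated range, so incomplete recovery is not costing you the ability to measure either.

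Your assay should report a brain-to-plasma ratio of about 10, with brain expressed per gram of weighed tissue and plasma per millilitre. For example, plasma at 0.2 µg/mL would accompany brain at about 2 µg/g. Calculate the ratio for each of the four rats at two hours, and expect ordinary animal and assay scatter around that value.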